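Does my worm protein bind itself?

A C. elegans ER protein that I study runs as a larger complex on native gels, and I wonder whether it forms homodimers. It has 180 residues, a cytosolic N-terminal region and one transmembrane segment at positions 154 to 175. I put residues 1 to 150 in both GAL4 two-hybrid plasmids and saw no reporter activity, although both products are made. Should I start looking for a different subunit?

Try residues 1 to 180 before you do. Your protein is tail-anchored, and the piece you left out could be what joins two copies or holds them side by side. People remove it because the readout happens in the nucleus, but ER proteins with anchors can still produce specific two-hybrid signals.

Put each GAL4 domain in front of the entire coding sequence, stop codon included. That pairing is your real test. On the same plates, run long bait with short prey, short bait with long prey, and your original pair. Select for histidine and, more stringently, adenine. Challenge the long constructs with empty vector and with an unrelated tail-anchored ER protein, because hydrophobic helices can associate promiscuously.

If long with long is the sole positive, the signal needs the C-terminal region, either for contact or for localization. Follow up by co-immunoprecipitating two differently N-tagged copies, with and without the helix.

The supporting evidence is slim and concerns plant proteins, so another negative would not exclude a dimer. Split-ubiquitin would be next.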